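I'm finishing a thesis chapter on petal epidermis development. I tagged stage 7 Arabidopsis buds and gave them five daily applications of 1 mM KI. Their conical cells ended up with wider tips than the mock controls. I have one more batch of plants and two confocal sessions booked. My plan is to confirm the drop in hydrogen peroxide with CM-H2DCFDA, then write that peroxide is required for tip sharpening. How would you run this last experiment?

Use that batch to measure superoxide as well. On your schedule, KI is expected to increase the superoxide signal in mature petals, apparently because H2O2 normally restrains its accumulation. A peroxide stain alone could look exactly as you hoped while missing a second explanation for your phenotype.

1. Treat three groups on the same schedule with mock solution, 1 mM KI or 5 mM n-propyl gallate, which scavenges superoxide.
2. Harvest at stage 14, when both signals normally peak, and divide sibling petals between two dyes made in 50 mM phosphate buffer, pH 7.4.
3. Put one set in 40 µM dihydroethidium (DHE) for 30 minutes to detect superoxide. Use 514 nm excitation and 520–600 nm emission.
4. Put the other in 10 µM CM-H2DCFDA for 30 minutes, then give it three buffer washes. Use 488 nm excitation and 500–570 nm emission.
5. Adjust DHE gain on the KI petals, since a gain suited to mock may saturate them. Adjust CM-H2DCFDA gain on mock. Inspect the remaining groups and lock the settings.
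6. Image the middle of the adaxial blade. Avoid the flat basal cells, which lack the developmental rise.
7. For each dye, calculate (treated − background)/(mock − background).

KI should give a ratio below one with CM-H2DCFDA and above one with DHE, while propyl gallate should lower DHE. The evidence for the rise comes only from images, and other groups have had mixed results, so let your measurements settle its direction and size. Treat both dyes as relative, imperfectly specific indicators.

If both signals move, write that KI shifts the balance of reactive oxygen species and widens tips. Neither change is thereby proven causal. One untested way forward is to titrate propyl gallate into KI until DHE matches mock and ask whether the tips stay wide. Don't go below mock, because removing superoxide also widens them.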